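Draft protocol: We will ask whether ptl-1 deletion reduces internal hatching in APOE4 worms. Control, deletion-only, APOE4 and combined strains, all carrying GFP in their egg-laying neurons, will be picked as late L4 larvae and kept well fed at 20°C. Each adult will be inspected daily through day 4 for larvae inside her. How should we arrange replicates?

Comments: Unequal larval growth rates might seem troublesome, but picking by stage aligns the strains. A single visible endpoint can also undercount, if it requires more than the event of interest. Brain organoids can make thyroid hormone T3 without any appearing in their medium, possibly because they retain or destroy it. Similarly, counting only disintegrating neurons in APOE4 worms overlooks intact, kinked axons.

That error needs a step between the event and its signal. Here the question concerns internal hatching, which is observed directly, so ordinary replication will do.

1. Run all four strains together on three independent occasions.
2. Code the plates and count each affected mother once.
3. Compare affected proportions between APOE4 and combined strains, allowing for occasion.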